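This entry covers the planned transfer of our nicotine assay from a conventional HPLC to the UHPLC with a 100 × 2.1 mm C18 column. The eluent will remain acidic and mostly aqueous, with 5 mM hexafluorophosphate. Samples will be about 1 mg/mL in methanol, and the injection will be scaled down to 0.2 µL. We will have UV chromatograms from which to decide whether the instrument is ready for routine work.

Scaling the volume does not settle the matter. On a 150 × 4.6 mm column at this salt level, 1 µL of such a solution gives distorted peaks that vary between runs, although it is under 0.1% of the void volume. Halving that injection works there, but the narrower column needs its own check.

1. Inject the strongest methanolic standard repeatedly at the planned volume. One trace cannot reveal changes between runs.
2. Overlay the traces and compare shapes as well as areas, because an area table can hide distortion.
3. Repeat with the same load dissolved in mobile phase. This isolates the contribution of the sample solvent.
4. If only that set is well shaped and stable, adopt mobile phase as the diluent. If methanol must stay, inject less or use 20 mM ammonium hexafluorophosphate in the aqueous component, allowing for longer retention.
5. If both sets are poor, the solvent is not the whole problem. Try more salt or a smaller injection first.
6. Recheck after any change, and release the instrument once the intended preparation gives stable, well-shaped peaks. If both sets pass at the outset, keep methanol.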